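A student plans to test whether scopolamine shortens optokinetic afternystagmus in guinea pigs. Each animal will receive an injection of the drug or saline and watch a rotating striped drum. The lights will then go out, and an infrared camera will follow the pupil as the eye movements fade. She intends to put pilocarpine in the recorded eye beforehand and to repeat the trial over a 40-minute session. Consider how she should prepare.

Question 1: Why might her preparation fall short?

Answer: The pupil may become too wide to track in darkness. In mice given systemic scopolamine, pilocarpine alone does not prevent this, if the anecdotes are right. Adding brimonidine 0.2%/timolol 0.5% allows tracking in adult mice at 0.3 μg/g scopolamine, but it has yet to be shown to work in guinea pigs.

Question 2: How can she find out what works?

Answer: She should give a few scopolamine-treated animals pilocarpine plus the smallest covering volume of brimonidine/timolol, and pilocarpine alone on a separate day. For all 40 minutes, she should record pupil diameter, lost frames, alertness and temperature. She should also compare afternystagmus under both preparations in a few saline animals, balancing the order across days.

Question 3: Which animals should get which drops?

Answer: All must get the same ones, or eye treatment is confounded with scopolamine. She should keep pilocarpine alone if it tracks throughout. If the combination tracks poorly or lowers control responses, alertness or temperature, she should adjust it and pilot again. Otherwise, both groups should receive the combination.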